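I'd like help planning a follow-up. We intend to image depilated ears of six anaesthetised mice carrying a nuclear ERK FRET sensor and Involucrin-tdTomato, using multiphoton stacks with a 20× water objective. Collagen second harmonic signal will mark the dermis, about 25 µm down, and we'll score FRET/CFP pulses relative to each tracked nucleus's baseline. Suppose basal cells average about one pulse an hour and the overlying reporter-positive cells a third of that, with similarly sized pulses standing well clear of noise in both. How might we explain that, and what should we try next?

The sensor reports the balance of ERK and phosphatase activity in each nucleus, while Involucrin-tdTomato marks differentiating cells. Depth or red bleed-through could obscure pulses in one layer, but this epidermis is thin, each nucleus is its own reference, and the pulses are equally large and clear in both populations. The threefold difference is therefore credible.

The likeliest explanation is that differentiating cells trigger ERK less often but still respond fully when they do. Leaving the basement membrane reduces integrin signalling and generally lowers EGFR signalling, while phosphatases such as DUSP6 could raise the firing threshold.

Next, compare the occasional tdTomato-positive cells still in the basal layer with their negative neighbours, using the collagen signal to establish position. Fewer pulses there would suggest that the decline precedes detachment. Then test EGFR inhibition to identify the drive, with MEK inhibition as a reference, treating each mouse as a replicate. To ask whether pulsing controls fate, alter it with inducible MEK activation or DUSP6 expression and follow reporter onset and delamination over several days.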